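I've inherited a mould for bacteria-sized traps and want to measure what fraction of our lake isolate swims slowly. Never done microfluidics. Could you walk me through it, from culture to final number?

Measure free swimmers first. Tight traps can select by size and speed, and make fast cells alternate between vigorous motion and slow spells, so even reproducible per-cell averages can overcount slow swimmers.

1. Grow three independent cultures in R2A broth near lake temperature to mid-exponential phase.
2. Cast PDMS (10:1), degas, cure for two hours at 65 °C, punch ports and plasma bond to glass.
3. Coat with 1% BSA for 30 minutes, then gently load diluted cells.
4. Stop the flow and film a wide region in phase contrast, taking 10 second clips at 30 frames per second. A slide chamber also works.
5. Track about 300 cells per culture with TrackMate, using fixed cells to define non-swimmers.
6. Choose one cutoff from a pilot speed histogram, then divide slow swimmers by all swimmers, counting per frame to avoid recounting fast cells.
7. Film traps for several minutes at 50 frames per second. Score motion as the standard deviation of each trap's mean intensity in sliding 5 second windows, divided by an empty trap's.
8. If pooled scores show two peaks, threshold between them. Count trapped cells as slow only if they stay below it, say 90% of the time, noting how many resemble non-swimmers. If longer recordings shrink this fraction, it is an upper bound.

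Report each method's mean and spread across cultures, with recording length, listing non-swimmers and switching cells separately.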